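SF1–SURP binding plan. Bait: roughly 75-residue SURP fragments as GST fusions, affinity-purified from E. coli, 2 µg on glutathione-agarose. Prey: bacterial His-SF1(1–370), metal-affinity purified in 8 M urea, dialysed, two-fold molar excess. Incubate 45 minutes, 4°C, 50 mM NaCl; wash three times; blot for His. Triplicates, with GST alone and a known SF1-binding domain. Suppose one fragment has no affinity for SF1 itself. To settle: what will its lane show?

I first wonder whether bacterial RNA could bridge the two proteins. SF1(1–370) contains its RNA-binding region, 50 mM NaCl is permissive, and there is no nuclease step. But a convincing false band would require enough RNA to survive purification and bind both partners through three washes. Metal-affinity purification in 8 M urea unfolds SF1 and should strip most of its RNA. The bait could bring some along, but an isolated SURP domain is a small helical module mainly associated with protein contacts, and I have no particular reason to expect tight RNA binding. Bridging therefore seems unlikely, though an RNase-treated sample would be an easy check on any positive.

I also consider whether SF1 refolded by dialysis might aggregate and settle with the beads. That could give a faint band on a sensitive blot, but it should appear with GST alone too. Spinning the prey beforehand would reduce it, and the known binding domain will show whether the refolded protein is competent.

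So I expect that fragment's lane to look like GST alone, with no His-SF1 band or only the same faint background, while the positive control gives a clear band at the size of His-SF1(1–370).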